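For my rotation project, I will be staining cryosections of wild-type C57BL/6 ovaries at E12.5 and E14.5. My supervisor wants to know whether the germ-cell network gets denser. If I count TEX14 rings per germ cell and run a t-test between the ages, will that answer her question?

**Accepted answer:** A quick analysis would announce that connectivity nearly doubles, when the data cannot support that claim. RacGAP, another ring marker, shows no per-cell increase across these ages. TEX14 appears on about half of its rings at E12.5 and about 90% two days later. A t-test cannot separate that change in labeling from a change in connections.

Cut sections thick enough to hold three optical planes 10 µm apart. Stain for RacGAP, TEX14 and VASA together, and image every 0.5 µm. In those three planes, total the germ cells and each marker's rings separately, keeping only rings between germ cells. Be consistent about partly labeled ones, and don't restrict the count to double positives.

Don't declare the network unchanged, either. The RacGAP-only rings could be bridges yet to gain TEX14, or they could be midbodies that disappear when division stops, and only the latter would allow the rise to mean more lasting links.

Bring your supervisor both counts per germ cell and the share of RacGAP rings carrying TEX14, and describe the result as a change in labeling.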